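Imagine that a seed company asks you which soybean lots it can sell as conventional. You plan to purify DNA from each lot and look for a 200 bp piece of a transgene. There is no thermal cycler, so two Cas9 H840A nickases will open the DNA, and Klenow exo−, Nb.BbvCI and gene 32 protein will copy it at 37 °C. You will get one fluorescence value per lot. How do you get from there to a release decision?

Before touching a seed, calculate the melting temperature of just the 3′ overhang of each primer, and lengthen that part until it exceeds 50 °C. By overhang, I mean the bases that carry on past the single-stranded flap exposed by Cas9, into the double-stranded DNA between the two sites. Think in terms of 15 to 25 bases.

Your PCR training tells you to match the available strand and check the whole primer. Here, a primer can pass that check with a feeble overhang or none, and then you get no exponential amplification. The likely reason is that the polymerase halts at the far Cas9, so its new strand offers the other primer only the overhang to pair with.

Now think about the company. Every lot would read negative, including those full of transgenic seed, and your no-Cas9 and no-template controls would look perfect.

So build both overhangs properly, and include reference DNA at the company's tolerance level. When that reference lights up and the blanks stay dark, release the negative lots and hold the positive ones.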